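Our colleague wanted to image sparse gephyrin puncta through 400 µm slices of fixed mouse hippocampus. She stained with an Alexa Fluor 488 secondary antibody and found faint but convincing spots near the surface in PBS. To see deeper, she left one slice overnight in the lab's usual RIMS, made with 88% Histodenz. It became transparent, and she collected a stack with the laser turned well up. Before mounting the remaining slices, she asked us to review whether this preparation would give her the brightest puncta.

The mounting medium should change. Histodenz is iohexol, which dims xanthene dyes such as Alexa Fluor 488, and the loss rises with concentration. RIMS is adequate for bright labels, but her puncta have little signal to spare. An antifade is unlikely to help, because faster bleaching does not appear to be the cause.

She should try OPTIClear, which cuts iohexol to 32% and reaches a refractive index of 1.47-1.48 with other solutes. Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, adjust to pH 7-8 with hydrochloric acid, and bring to 10 mL. Gently agitate washed slices in at least three times their volume for about six hours at 37 °C. Mount in that solution, image promptly, and store in PBS.

Some dimming will remain, and the benefit for sparse puncta is extrapolated mainly from dye tests and human brain tissue. She can check by imaging spare slices before and after immersion in each medium at fixed settings, then choosing the brightest medium that reaches her deepest plane.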